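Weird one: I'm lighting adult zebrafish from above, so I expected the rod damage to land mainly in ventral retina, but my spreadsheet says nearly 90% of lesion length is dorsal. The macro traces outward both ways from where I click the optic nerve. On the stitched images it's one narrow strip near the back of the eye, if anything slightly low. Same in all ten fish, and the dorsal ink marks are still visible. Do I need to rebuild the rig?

No, leave the rig alone for now. The likeliest problem is that your macro treats the optic nerve as the dorsoventral midpoint. In zebrafish the nerve leaves ventral to the back of the eye, so a central or slightly low strip can lie almost entirely on its dorsal side. That would reconcile your images with the spreadsheet and explain why all ten fish agree.

You can check this with the images you have:

- On two or three sections, trace the outer retina from margin to margin and mark the halfway point, the nerve and the lesion edges. If I'm right, the arm dorsal to the nerve will be clearly longer, and the lesion will sit near or just below halfway.
- Check the macro's labels against the ink. If the strip really lies on the side of the nerve away from the ink but is reported as dorsal, the directions have been swapped in the macro or during image export. Correct that and rerun.
- If neither explains it, overlay the detected lesion on the image. The macro may be scoring folds, dim staining or stitching seams as damage, in which case mark the edges by hand.

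Assuming it's the origin, rerun all ten with position expressed as a percentage of retinal arc length, from 0 at the ventral margin to 100 at the dorsal. Report lesion centre and width, with the nerve marked as a landmark. Those are much more stable than a dorsal percentage, which swings wildly when a narrow strip lies near the dividing line. Use comparable sections through the nerve, since oblique cuts change the arm lengths.

A near-central lesion is also plausible with overhead light, because fish tilt and turn, tanks reflect, and ventral retina is often relatively resistant. I'd only change the lighting if your experiment needs far ventral damage, and then I'd first try a matt black tank floor and sides on a few fish.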